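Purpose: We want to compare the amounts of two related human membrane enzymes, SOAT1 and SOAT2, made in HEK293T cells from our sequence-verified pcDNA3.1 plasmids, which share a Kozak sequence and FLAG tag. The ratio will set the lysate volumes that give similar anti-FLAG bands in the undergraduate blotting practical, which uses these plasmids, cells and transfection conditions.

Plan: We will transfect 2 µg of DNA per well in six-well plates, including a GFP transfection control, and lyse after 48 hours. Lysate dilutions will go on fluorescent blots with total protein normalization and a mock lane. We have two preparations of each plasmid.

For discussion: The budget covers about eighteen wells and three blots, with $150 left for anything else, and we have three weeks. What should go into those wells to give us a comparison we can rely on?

The ratio only has to predict what the students will see with these same plasmids, cells and transfection conditions, which removes several worries. If one plasmid transfects better, or one enzyme turns over faster, that difference should recur in the practical and belongs in our number. We therefore gain nothing from qPCR or a cotransfected reporter. Unequal transfer or FLAG detection would matter for absolute amounts, but we only need similar bands under the class protocol.

What could mislead us is variation that does not repeat. One DNA preparation might be poor, or the cells might be unusually dense on one day. Our two preparations of each plasmid address the first risk, and separate transfection days address the second. Replicate wells on a single day would mostly tell us about our pipetting. The planned dilutions will show where the signal is linear, and the mock lane will identify background bands.

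Sample handling is a more particular risk. SOAT1 and SOAT2 both cross the membrane many times, and such proteins tend to aggregate when boiled in SDS. They might do so to different degrees, so a ratio measured after gentle warming could fail in a class that boils its samples.

We should run one six-well plate on each of three separate days, using different passages. Each plate gets two SOAT1 wells, one per preparation, two SOAT2 wells arranged likewise, one GFP well and one mock well. That uses all eighteen wells and fits comfortably into three weeks. Each plate then gets one blot, with three dilutions of each of the four FLAG lysates, the mock and a ladder, making fourteen lanes. We calculate the normalized ratio within each blot from the linear dilutions, take the geometric mean of the three, and convert it to volumes using the lysates' protein content.

Our one precaution is to warm the samples at about 37 °C instead of boiling them, with the same lysis and warming steps written into the class protocol. We can be fairly confident that this will give visibly similar bands, and the $150 can stay unspent.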